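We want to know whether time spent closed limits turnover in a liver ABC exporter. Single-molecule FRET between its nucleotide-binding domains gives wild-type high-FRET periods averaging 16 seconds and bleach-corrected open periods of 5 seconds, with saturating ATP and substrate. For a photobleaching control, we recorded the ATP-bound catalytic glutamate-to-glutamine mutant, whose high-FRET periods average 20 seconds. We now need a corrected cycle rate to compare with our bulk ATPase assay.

The cycle rate is 1/(τ_open + τ_closed), so the answer rests on the correction to τ_closed. High FRET ends at opening or bleaching, whichever comes first. For approximately exponential dwells,

1/τ_observed = 1/τ_closed + k_bleach.

Taking the control's 1/20 per second as k_bleach gives a closed time of 80 seconds and about 0.7 cycles per minute. However, the same equation governs the control: 1/20 = k_reverse + k_bleach, where k_reverse describes opening without hydrolysis. The shortcut assumes that this term is negligible. In some transporters it is, but in others, including bovine MRP1, the mutant opens about as fast as wild type despite being closed in most snapshots.

If your dyes actually lasted 100 seconds, the wild-type closed time would be 19 seconds and the rate 2.5 cycles per minute. You must therefore establish bleaching first.

1. Reinspect the traces. A FRET drop that recovers, with donor and acceptor changing in opposite directions, indicates opening. Irreversible signal loss indicates bleaching.
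2. Tally molecules that never close in long recordings and exclude them from the dwells.
3. To obtain a persistent reference, compare the mutant and wild type plus 1 mM orthovanadate against untreated wild type. Maintain 5 mM Mg-ATP and saturating substrate, let occupancy plateau, and measure both occupancy and dwell time. Vanadate sometimes leaves most molecules open, so accept either trap only if it supplies enough closed molecules and clearly outlasts the untreated protein.
4. At your original illumination, calculate k_bleach as bleaching events during closure divided by total closed time. This censors segments at opening and works even if both traps fail.
5. Calculate τ_closed = 1/(1/16 − k_bleach), then the cycle rate, 1/(5 + τ_closed).

Closure occupies τ_closed/(5 + τ_closed) of each cycle. Before comparing rates, divide the bulk ATPase rate by the active fraction, and allow for the number of ATP molecules consumed per cycle.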